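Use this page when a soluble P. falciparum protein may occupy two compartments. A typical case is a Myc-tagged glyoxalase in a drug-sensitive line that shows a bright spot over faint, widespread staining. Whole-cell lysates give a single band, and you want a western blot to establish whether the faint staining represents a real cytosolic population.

1. Start with synchronized 30–34 h trophozoites at normal sodium and saponin verified for drug-dependent aldolase release. Otherwise, extraction may fail.
2. Give vehicle, 100 nM or 1 µM KAE609 for 2 h to compare release.
3. Add saponin to 0.05%, wash twice, and blot the pellets. Persistent aldolase means checking stage and saponin before escalating.
4. Judge Myc/EXP2, relative to vehicle, at 1 µM. Doses chosen from growth EC50 or aldolase clearance can strand cytosolic protein, hiding that population.
5. Since 1 µM is only a starting point, confirm a plateau and retained luminal markers before quantifying.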